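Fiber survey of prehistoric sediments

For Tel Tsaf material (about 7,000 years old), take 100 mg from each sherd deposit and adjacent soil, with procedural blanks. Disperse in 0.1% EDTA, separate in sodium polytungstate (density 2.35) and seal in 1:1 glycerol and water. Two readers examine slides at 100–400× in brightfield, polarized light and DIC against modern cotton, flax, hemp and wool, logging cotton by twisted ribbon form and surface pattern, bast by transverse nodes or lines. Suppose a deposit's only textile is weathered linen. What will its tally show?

Let's start with what reaches the slide. Cellulose has a density of about 1.5, against 2.35 for the liquid, so flax floats comfortably. With a mineral crust near 2.7, a fragment would need to be roughly 70% mineral by volume to sink. We may lose heavily mineralized pieces, but dilute EDTA and glycerol will not remodel the surviving fibers.

Now we ask whether weathered flax could pass for cotton. Both are roughly 10–25 μm wide, and a thin or split flax fiber can flatten and twist, so we need to compare the spacing of the features. Cotton twists roughly every 0.2 mm, which means we need about half a millimeter to see convincing repeated convolutions. Flax has nodes and cross marks at intervals of roughly tens to a few hundred micrometers. A piece long enough to look convincingly like cotton should therefore carry several bast marks. Decay tends to attack those points, leaving either visible nodes or short stubs that we cannot identify.

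For a false cotton call, we would need a fragment to twist, hide its nodes and mimic cotton's surface pattern together. Polarized light makes that harder still, because flax nodes stand out as the fiber is rotated to near extinction, while cotton stays largely bright. An occasional ambiguous piece is plausible, but a substantial cotton count is unlikely.

We could also pick up a few modern cotton fibers, which matters in a sample of only 100 mg. The blanks and adjacent soil give us a measure of that background.

So we expect a tally dominated by bast fibers, with some unidentifiable fragments and cotton absent or limited to isolated strays. We should report it as bast consistent with linen, since these features do not separate flax from hemp, and fragment counts do not measure the amount of cloth.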